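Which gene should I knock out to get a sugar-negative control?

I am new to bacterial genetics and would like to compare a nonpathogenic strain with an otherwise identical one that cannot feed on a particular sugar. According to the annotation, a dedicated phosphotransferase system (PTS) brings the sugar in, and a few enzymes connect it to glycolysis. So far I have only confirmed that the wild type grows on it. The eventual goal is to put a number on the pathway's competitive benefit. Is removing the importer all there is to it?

It may not be, because a transporter annotated as dedicated need not be the sugar's only entrance. PTS specificities overlap, and the enzymes you leave behind will process whatever reaches them. Your supposedly negative control could keep nearly the whole benefit.

With one knockout, go after an enzyme. Follow the pathway inward, ask what else in the genome could do each job, and make an in-frame deletion at the first pathway-specific step without a plausible backup. For L-sorbose in E. coli, that means sorE. Growth can survive loss of the transporter genes sorAM, and the later enzyme SorD has a counterpart in sorbitol metabolism. That example rests on limited evidence, with the alternative uptake route inferred, so let these checks decide for your organism.

First, inoculate washed mutant cells into medium with the sugar as sole carbon source. Run wild-type and carbon-free controls, and wait about three days. An overnight reading can miss slow growth.

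Second, record broth curves for both strains with and without sugar. Calculate R as the area under the supplemented curve divided by the area under the plain one. You want the mutant's R to equal one within replicate noise. Above one, suspect residual feeding, particularly if the medium acidifies. Below one, the sugar is inhibitory, perhaps because its phosphate builds up behind the block.

Third, titrate any inhibitory sugar, aiming for a level that helps the wild type without hurting the mutant.

Fourth, verify normal growth on glucose and restore sugar use by complementation.

Fifth, run mixed cultures with and without the sugar, providing another carbon source where needed. The competitive index is (final mutant / final wild type) / (initial mutant / initial wild type). It should sit near one without sugar. If inhibition remains, say that your number combines sensitivity with lost nutrition.

An importer knockout is still suitable if you are studying uptake itself, or if growth tests rule out a bypass in your conditions.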